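A frameshift in the integrase gene of a fission yeast retrotransposon stops its DNA copies from integrating. It also removes a protein that helps those copies recombine, so it exaggerates what failed integration alone would cost.

The drug PF-4708671 blocks the kinase S6K1 and lowers tubulin acetylation. Catalysis may not be responsible, since the drug also shrinks the kinase's unphosphorylated pool, which possibly supports acetylation. Both tools are broader than their labels.

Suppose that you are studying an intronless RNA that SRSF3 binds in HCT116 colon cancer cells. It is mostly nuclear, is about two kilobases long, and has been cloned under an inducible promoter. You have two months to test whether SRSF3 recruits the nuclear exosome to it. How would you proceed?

The question concerns one activity of a protein with many. Eliminating the protein also withdraws its support from other components, and their failure gets attributed to the activity under study.

| Tool | Intended loss | Possible extra loss |
|---|---|---|
| Frameshift | Integration | Help with recombination |
| Inhibitor | Catalysis | Unphosphorylated kinase |
| SRSF3 siRNA | Recruitment | Decay machinery |

A knockdown could therefore inflate the case for recruitment. In HeLa cells it lowers the exosome adaptor NEXT (RBM7, ZCCHC8 and MTR4), which may itself stabilize RNAs, including those that SRSF3 binds. HCT116 needs its own check.

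- Blot any knockdown for SRSF3, all three NEXT proteins, the exosome subunit RRP40 and a loading control.
- Measure a promoter upstream transcript, a known NEXT substrate, using RRP40 knockdown as a positive control.
- If partners fall or that transcript rises, acknowledge the indirect route, and test binding-site mutants in undepleted cells, measuring nuclear and cytoplasmic RNA.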